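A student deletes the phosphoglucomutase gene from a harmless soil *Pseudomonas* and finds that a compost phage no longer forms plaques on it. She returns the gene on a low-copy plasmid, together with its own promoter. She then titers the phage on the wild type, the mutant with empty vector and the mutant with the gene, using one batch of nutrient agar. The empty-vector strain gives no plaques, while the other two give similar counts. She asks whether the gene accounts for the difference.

Plaque counts reflect both genotype and medium, so crediting a gene requires matching media.

**1. When can rescue of such a mutant mislead?**

It can mislead when a sugar induces the construct, because that sugar alone may reverse the defect. The empty-vector mutant must then receive it too.

**2. Does that apply here?**

No. She used the native promoter, added no inducer and kept the agar constant.

**3. What should she conclude?**

She should divide the complemented strain's titer by the wild type's and report the ratio, near one, as complementation.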